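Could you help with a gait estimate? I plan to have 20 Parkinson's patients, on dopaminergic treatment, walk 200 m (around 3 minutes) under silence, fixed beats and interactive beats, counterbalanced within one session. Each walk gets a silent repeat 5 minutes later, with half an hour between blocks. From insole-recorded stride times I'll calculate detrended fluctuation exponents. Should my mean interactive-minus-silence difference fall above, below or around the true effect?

Detrended fluctuation analysis was developed on long sequences, such as DNA and heartbeat records, and relies on having many windows across a wide range of scales, with reasonably stable behaviour throughout. A three-minute walk supplies only about 150 to 180 strides. Individual exponents will therefore be uncertain by roughly 0.1 or somewhat more. Systematic bias with sensible box sizes is much smaller, roughly a few hundredths, and largely cancels between walks of similar length. Initial acceleration and settling to the beat can be trimmed identically in every condition. The short records mainly cost precision.

Stability across the session is another consideration, since patients may tire or their medication may wear off. Either could alter gait over a session lasting about an hour and a half. To bias the mean difference, however, the change would have to fall preferentially on one condition. Counterbalancing puts silence and interactive beats early and late about equally often, and the short walks are separated by generous rests, so this should mostly add scatter.

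Carryover is less automatically cancelled. A benefit of interactive beats that persisted into a later silent block would shrink the contrast. Only about half the patients would have that order, though, so even if a fifth of the benefit survived, the mean would fall by only roughly a tenth. An effect at the five-minute repeat is plausible, but a large one half an hour after three minutes of cueing is unlikely.

The mean interactive-minus-silence difference should fall around the true effect, with a rough standard error of 0.03 to 0.05 for 20 patients. The comparison should use the designated silence condition, keeping the silent repeats after cueing separate as measures of persistence.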